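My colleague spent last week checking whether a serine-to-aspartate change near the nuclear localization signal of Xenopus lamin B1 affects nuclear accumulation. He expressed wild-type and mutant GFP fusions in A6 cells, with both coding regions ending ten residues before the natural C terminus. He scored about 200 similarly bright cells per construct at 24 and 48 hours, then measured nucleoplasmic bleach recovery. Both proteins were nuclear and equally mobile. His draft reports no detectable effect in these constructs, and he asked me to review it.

The comparison supports his wording. A normal-looking lamin mutant deserves suspicion when the protein ends in an intact CaaX motif. The farnesyl group added there can tether it to the envelope, making both its position and its mobility look healthy despite a defect. In that case, wild type and mutant need to be compared again with farnesylation blocked.

His proteins stop ten residues early, however, and the motif occupies the last four. Neither can acquire the anchor, so it cannot be responsible for their similarity. There is no CaaX cysteine left to mutate and no reason to request another pair of plasmids for this claim.

The ordinary requirements are met. He used one cell line, matched expression, allowed time for nuclear accumulation and compared recovery in the same compartment. His control also carries the same truncation as his mutant.

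I told him to go ahead, giving the construct boundaries in the methods and noting that the cells have their own lamins. The substitution caused no detectable change in nuclear accumulation or nucleoplasmic mobility under these conditions.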